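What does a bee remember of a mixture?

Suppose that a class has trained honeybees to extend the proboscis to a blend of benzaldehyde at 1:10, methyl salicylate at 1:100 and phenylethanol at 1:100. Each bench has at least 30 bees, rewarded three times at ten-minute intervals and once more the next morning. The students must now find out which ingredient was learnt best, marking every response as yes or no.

The usual approach is to offer each ingredient at its training concentration, but such strong stimuli can release the reflex even when barely learnt. All three may then seem as effective as the blend, even at matched concentrations.

Add a common dilution ten times weaker than the weakest used in training. Here, present every ingredient unrewarded at 1:1000, then 1:100, then 1:10, in random order within levels. Expect weak memories to show themselves at 1:1000. Between tests, reward the blend for 0.5–1 second, and record and exclude bees that stop answering it.

This margin is only thinly established, so try it beforehand with your solvent. Go lower if nothing separates, or partway back if everything fails. Check also that other bees can learn and distinguish each ingredient at the lowest level.

Report proportions, Cochran's Q and McNemar comparisons with the blend at 0.05/9. Have other benches change the dominant ingredient or use equal ratios to see whether learning follows concentration. Remember that later tests follow extra training, and that each ranking describes one blend.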